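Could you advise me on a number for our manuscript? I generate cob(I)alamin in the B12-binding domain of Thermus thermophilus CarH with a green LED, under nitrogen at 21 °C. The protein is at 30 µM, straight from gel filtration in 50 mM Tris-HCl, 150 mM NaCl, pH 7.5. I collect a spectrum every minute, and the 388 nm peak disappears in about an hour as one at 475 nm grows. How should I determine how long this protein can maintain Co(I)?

Most people would fit that trace, repeat it, and publish the average as the protein's lifetime. That would undersell CarH, whose Co(I) decays faster in Tris than in phosphate. Repeats and isosbestic points cannot expose an influence present in every cuvette.

Move part of your preparation into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, by gel filtration or repeated exchange. A tenfold dilution would leave 5 mM Tris. Run it beside a Tris sample at the same pH, ionic strength and temperature, with identical degassing and illumination.

Record 388 and 475 nm. If the curves are exponential, fit A(t) = A∞ + ΔA·exp(−kt) and calculate the half-life as ln(2)/k. Where the rates differ, add increasing Tris to the phosphate sample, since a rising rate implicates it. Freeze timed aliquots to confirm Co(II) growth by EPR.

Publish both values with buffer, concentration, pH and temperature, and call the phosphate value a lower bound. Avoid claiming that Tris itself reacts with the cobalt, because impurities and effects on the protein have not been ruled out.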